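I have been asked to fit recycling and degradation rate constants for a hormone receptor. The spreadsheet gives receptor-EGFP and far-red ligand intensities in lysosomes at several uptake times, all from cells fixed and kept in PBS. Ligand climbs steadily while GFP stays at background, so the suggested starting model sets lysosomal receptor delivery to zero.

That zero would push my fit toward recycling, and I cannot justify it yet. Acid dims EGFP, and lysosomal tag can remain dark despite fixation and neutral storage. Before fitting, I will request matched fixed dishes with and without 0.25 mg/mL saponin in neutral PBS for 20 minutes at room temperature. I will compare background-subtracted GFP at identical settings, marking lysosomes with fixable dextran in both. Lingering acidity is only a plausible explanation, but any recovered signal rules out zero delivery. Continued darkness would still leave digestion possible.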